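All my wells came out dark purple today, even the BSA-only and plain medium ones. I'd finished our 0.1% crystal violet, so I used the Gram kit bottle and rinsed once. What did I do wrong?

Most likely the stain was too strong and one rinse left much of it behind. Gram crystal violet is typically 0.3 to 2%, so you used about 3 to 20 times your usual concentration, often with alcohol and ammonium oxalate or phenol as well. BSA can bind some dye, but that wouldn't explain the plain medium wells.

Check the label and dilute to 0.1% with distilled water, for example one part plus nineteen for a 2% stock. Filter it if you see particles. Wash out the medium, stain for 10 to 15 minutes, then rinse three or four times, until the water runs clear, using more rinse than stain in each well. Tap the plate out on paper towels and dry it before solubilising.

Try this first on a few empty wells and some exposed to fresh medium, which should end up nearly colourless. If they stay purple, make or buy plain aqueous 0.1% stain. If they clear but your incubated blanks still stain, suspect contamination, especially if those looked cloudy, and streak the medium and BSA on agar.

If you haven't added solvent to today's plate, extra rinses may rescue a rough comparison, provided the blanks clear. I'd still repeat it for any numbers you plan to report.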